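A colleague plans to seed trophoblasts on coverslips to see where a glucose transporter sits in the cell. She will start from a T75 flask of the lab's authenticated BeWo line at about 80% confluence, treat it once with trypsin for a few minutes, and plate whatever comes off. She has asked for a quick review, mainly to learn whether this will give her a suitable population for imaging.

Her plan is sound. The choice of trypsin harvest matters when cells are being released from pieces of placenta. With rhesus villi at 52–55 days of gestation, the first three rounds of a mild serial digestion give cultures in which only about 40% of cells are cytokeratin 7-positive and vimentin-negative after Percoll and plating. Rounds 4–8 give over 90%, so someone working with that tissue should run eight rounds, keep the last five and stain for both markers.

She, however, is starting from an established line growing in a flask. No tissue is being digested into successive fractions, and one brief treatment lifts essentially the whole population. Further rounds would have almost nothing to collect, and discarding the first harvest would mean discarding her cells.

She can follow the ordinary passaging routine.

1. Warm the medium, calcium- and magnesium-free PBS, and the lab's usual trypsin-EDTA. Put sterile coverslips in the wells.
2. Remove the spent medium and rinse with PBS, because leftover serum inhibits trypsin.
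3. Cover the cells with about 2 mL of trypsin-EDTA and incubate at 37 °C for a few minutes, checking under the microscope until they round up and detach.
4. Add about 8 mL of serum-containing medium and pipette gently to break up clumps.
5. Pellet at about 200 × g for 5 min and resuspend in fresh medium.
6. Count viable cells and seed the same number on each coverslip, sparsely enough that cell borders will be visible.
7. Let the cells attach and spread, then fix and stain for the transporter, including a coverslip without primary antibody.

She should go ahead with the single trypsin treatment and use the whole harvest.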